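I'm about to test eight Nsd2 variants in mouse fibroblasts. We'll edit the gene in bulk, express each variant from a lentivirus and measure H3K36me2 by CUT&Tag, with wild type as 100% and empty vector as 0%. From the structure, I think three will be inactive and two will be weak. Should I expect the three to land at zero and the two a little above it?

They may, but both groups could land lower. In bulk EZH2-knockout K562 cells, empty vector leaves more H3K27me3 by CUT&Tag than a catalytically dead rescue does. For variants sharing the dead rescue's background, an empty-vector zero removes too much, so inactive ones go negative and weak ones can appear dead. Whether Nsd2 in fibroblasts behaves that way is something your run needs to check.

Add an arm carrying an established catalytically dead Nsd2 allele in the same backbone. Your three predicted nulls can't fill that role, because their activity is what you are testing. Transduce, select and harvest all arms together, match expression, and confirm that the variants are stable and bind their partners normally.

With S as normalized H3K36me2, compute 100 × (S_variant − S_dead)/(S_WT − S_dead). An inactive variant should fall near zero on this scale. Then put the empty-vector signal through the same calculation. If it also comes out at zero, keep your original scale. If it comes out higher, score against dead Nsd2 and show the empty-vector value alongside.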